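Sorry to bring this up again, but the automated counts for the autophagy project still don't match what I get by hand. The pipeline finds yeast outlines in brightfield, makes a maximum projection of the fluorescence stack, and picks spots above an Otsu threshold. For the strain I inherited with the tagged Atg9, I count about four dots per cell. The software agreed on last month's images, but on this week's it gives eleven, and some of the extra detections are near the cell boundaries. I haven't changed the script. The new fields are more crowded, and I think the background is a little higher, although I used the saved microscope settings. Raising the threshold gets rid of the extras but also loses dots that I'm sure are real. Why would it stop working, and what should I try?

My best bet is that the Otsu threshold has shifted its meaning. Otsu splits the histogram into two classes, and tiny dots contribute very few pixels. In a crowded field it can end up separating cells from background, so ordinary cytoplasmic noise passes as spots. Maximum projection makes that worse, and with uneven haze no single cutoff will keep all the dim dots.

Second, crowding may be spoiling the outlines, so that merged cells or a neighbour's dots inflate the count. Third, the background may really have changed through denser cultures, YPD carryover or dead cells, which saved settings won't prevent. Atg9 also responds to starvation, but your steady hand count argues against a biological change.

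To tell these apart, overlay the outlines and detections on five old and five new images, and print the thresholds. Whole patches of cytoplasm passing the cutoff implicate Otsu, while one outline around two cells implicates segmentation. Step through the raw slices at the extra detections too, because real Atg9 dots are often peripheral. For the same reason, don't just shrink the masks.

I'd replace Otsu either way. Apply a Laplacian of Gaussian filter matched to the dots (start with a sigma of 1 to 2 pixels at about 100 nm per pixel), then keep local maxima that exceed each cell's background by roughly four to five times the noise in the filtered image. TrackMate's detector in Fiji is an easy way to try the filter. If the outlines are wrong, use Cellpose or YeaZ, and exclude dead cells and those cut by the frame.

Tune on about 50 hand-counted cells from both dates, check on a separate set, then rerun everything with fixed parameters. An untagged strain should give almost no spots. If the new images still fail, count them blind by hand, and next time mount sparser log-phase cells in synthetic medium. Keep stacks fast, since moving Atg9 dots can be counted twice.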